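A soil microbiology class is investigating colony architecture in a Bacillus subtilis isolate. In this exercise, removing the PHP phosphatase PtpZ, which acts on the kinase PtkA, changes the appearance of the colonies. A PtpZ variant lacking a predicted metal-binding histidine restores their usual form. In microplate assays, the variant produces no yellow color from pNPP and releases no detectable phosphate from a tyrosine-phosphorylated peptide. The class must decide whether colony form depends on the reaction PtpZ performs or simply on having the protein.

Question 1. What do these observations establish?

Answer. They establish that normal colonies can form without that histidine. They leave the need for catalysis open, because nobody has offered the variant phosphorylated PtkA. A PHP histidine mutant can appear dead on several artificial substrates and yet resemble wild type on its partner by the end of an incubation. Binding to the partner may help a damaged active site, or slow turnover may be sufficient. This behavior is thinly documented, so the class must find out whether PtpZ shows it.

Question 2. How should the class obtain a variant that is demonstrably inactive?

Answer. First, construct several variants, including one with alanine in place of the motif III catalytic arginine, the preferred choice. Second, prepare autophosphorylated PtkA by expression in E. coli, supplying its activator segment if needed. Third, use wild-type PtpZ to optimize the reaction, starting from 5 µg of each protein in 50 µl, 1 mM manganese chloride, pH 8, and two hours at 37°C. At neutral pH, even the normal enzyme may look inactive. Fourth, run all variants beside wild-type, EDTA-treated, and enzyme-free samples, and immunoblot for phosphotyrosine and total PtkA.

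Finally, divide the phosphotyrosine signal by the PtkA signal in each lane, and divide that result by the corresponding value for the enzyme-free lane. Accept only variants that remain close to one after the long incubation. A variant that matches wild type is active, although its speed can be judged only with earlier samples and less enzyme.

Question 3. Which experiment then answers the original question?

Answer. Introduce an accepted variant and wild type separately into the deletion strain. Confirm comparable abundance and folding, measure PtkA phosphorylation in the cells, and score the colonies. If only wild type restores their form, the reaction is probably necessary. If the variant also restores it while PtkA stays hyperphosphorylated, the evidence favors a role beyond catalysis.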